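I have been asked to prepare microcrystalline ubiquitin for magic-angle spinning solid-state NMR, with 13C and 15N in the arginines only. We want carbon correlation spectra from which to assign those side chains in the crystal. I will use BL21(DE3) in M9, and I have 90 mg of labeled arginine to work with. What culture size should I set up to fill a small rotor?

The usual economy would be three liters at 30 mg/L, but that would pack my rotor with mostly unlabeled protein. These cells put little added arginine into ubiquitin until the dose passes about 40 mg/L, whereas 80–120 mg/L labels most of it. Changing the spectrometer does nothing to that. I would rather accept less protein and keep the concentration up. Since labs do not all see the same response, I will check a 50 mL culture by mass spectrometry. If it labels well, I will grow 850 mL at 100 mg/L.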